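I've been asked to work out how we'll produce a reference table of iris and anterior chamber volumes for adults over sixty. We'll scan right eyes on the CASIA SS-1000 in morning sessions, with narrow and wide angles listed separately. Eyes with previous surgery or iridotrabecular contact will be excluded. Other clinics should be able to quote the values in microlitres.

These numbers will be only as good as the borders drawn around each structure, and some of those borders are faint. If a program misses a faint border in the same direction every time, its results can be beautifully consistent and still wrong. More subjects just tighten the interval around the wrong mean.

Which borders are faint for me? The iris root and rear surface, probably because pigment weakens the beam, and the pupil edge, which seems to merge with the lens. Losing them would make my reference irises too small, and a properly measured normal iris elsewhere would look bulky. I can't assume that either angle group escapes.

The known shortfall on this scanner is about 3-3.5 µL, or 7-10% of the iris, even with good images, while the chamber comes out only about 1% too large. So I'll book time to edit every slice in both groups. I'll start with the root, which is nearly always wrong, and take it out to the ciliary body junction. Then come the pupil margin, posterior pigment epithelium, angle recess and front of the lens. A colleague will check my outlines before I recompute. If an iris shrinks, or a chamber changes by more than a few percent, I'll recheck that tracing before it enters the table.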